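Where does the missing part of a sample go? Adrenal tumour cells plated in a dome of gel can crawl out and form organoids on the surrounding plastic. Harvesting only the dome leaves these behind, and a productive culture looks poor.

In long migration assays, cells cross a porous membrane and are counted on its underside. Some drop into the well below, so a treatment that loosens attachment can seem to block migration. Each method collects from one place, although the target occupies two.

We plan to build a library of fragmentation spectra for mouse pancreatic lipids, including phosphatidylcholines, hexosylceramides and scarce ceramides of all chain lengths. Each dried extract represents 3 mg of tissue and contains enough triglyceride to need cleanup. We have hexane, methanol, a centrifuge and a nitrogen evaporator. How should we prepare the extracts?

Separating fat into a second solvent also gives the target two places to be, and whatever prefers the uncollected one goes uncounted. Hexane is our surrounding plastic or lower well. Ceramides partly move there, so faint ones could be missing from the library. Simply pooling both fractions would bring back the fat, so we must limit the escape.

Water controls this loss. Against anhydrous methanol, 2% water costs about a quarter of the ceramide signal and 5% costs over half, with short chains apparently no safer. At 2%, most triglycerides and cholesteryl esters already leave, while phospholipids and hexosylceramides stay.

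1. Add 2 mL of hexane and 1 mL of methanol containing exactly 2% water.
2. Vortex three times for 30 seconds, then centrifuge for five minutes.
3. Set the hexane aside, and dry the lower layer under nitrogen at 30°C.
4. Reconstitute with less dilution than crude extract needs.
5. Examine the saved hexane before listing a ceramide as undetected.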